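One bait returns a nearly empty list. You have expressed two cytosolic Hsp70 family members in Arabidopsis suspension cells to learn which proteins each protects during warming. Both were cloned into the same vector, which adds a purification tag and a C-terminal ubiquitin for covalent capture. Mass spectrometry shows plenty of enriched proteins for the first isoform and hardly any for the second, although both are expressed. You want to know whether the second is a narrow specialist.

Hits in a ubiquitin-activated interaction trap (UBAIT) come from conjugates that form in living cells and last until harvest. An empty list can mean that partners were caught and then destroyed, probably after chains grew on lysine 48 of the fused ubiquitin. This can wipe out one isoform's signal and spare another's, so the successful bait does not clear the vector.

**Read ubiquitin codon 48 first.** Do so before changing linkers, blaming competition from the native protein or concluding that the clientele is small. If it encodes lysine, rebuild both isoforms with K48R and postpone validation. Repairing only the failed bait would leave you comparing ubiquitins as well as isoforms.

Then repeat the experiment as follows.

1. Make matching ΔGG constructs, which lack ubiquitin's final glycine pair, and a control expressing only ubiquitin.
2. Verify on a blot that active baits produce ladders and ΔGG baits do not.
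3. Isolate around twelve active and twelve ΔGG samples for each isoform in denaturing buffer.
4. Correct for bait recovery, and replace missing readings with values from the bottom 5% of intensities.
5. Divide each protein's active mean by its ΔGG mean. Use 1,000 random relabelings for p-values, with the false discovery rate set to 5%.
6. Strike out ubiquitin-only hits, and rank the remainder by recurrence across independent runs.
7. Use a mutant defective in substrate binding to flag probable clients by their disappearance.

Recovery of known partners such as HOP and HSP90 indicates that the trap is working. If residue 48 was already arginine, move on to the other explanations.

This fix is borrowed from limited work in human cells, and proteasomal loss remains a hypothesis. Blotting wild-type and K48R fusions with and without brief proteasome inhibition is a sensible, though unproven, test in your cultures. Proximity biotinylation can show independently whether the isoform really has few partners.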